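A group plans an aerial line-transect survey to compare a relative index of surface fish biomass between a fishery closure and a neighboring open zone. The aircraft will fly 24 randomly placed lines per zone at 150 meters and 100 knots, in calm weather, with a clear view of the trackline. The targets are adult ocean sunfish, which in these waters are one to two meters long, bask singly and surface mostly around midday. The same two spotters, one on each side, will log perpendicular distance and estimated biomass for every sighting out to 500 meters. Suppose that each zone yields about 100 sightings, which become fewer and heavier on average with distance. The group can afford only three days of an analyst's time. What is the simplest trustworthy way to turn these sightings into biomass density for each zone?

We could fit one detection curve and multiply fish density by mean sighted weight, but the sightings get heavier with distance. With randomly placed lines, real fish size should be unrelated to distance from the aircraft, so we are probably missing small fish far out. The raw mean would overstate biomass, and the error need not cancel between zones whose fish differ in size.

Could the aircraft create that pattern by making large fish dive? At 150 meters and 100 knots it gives little warning, and sightings are most frequent near the line, so serious avoidance seems unlikely. The clear trackline rules out a blind strip, and solitary fish rule out confusion over school size. Logging should hardly distract the spotters at 100/24, or about four sightings per line.

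Could they overestimate distant weights? Possibly, but size-dependent visibility is the natural explanation for fish spanning one to two meters, and the same observers' errors should largely cancel in a ratio. Keeping only a narrow strip would avoid both problems, but would waste many sightings when 100 + 100 = 200 comfortably supports a small model.

Surfacing is harder to dismiss. We need no correction for submerged fish in a surface index, but flying one zone at noon and the other later could manufacture a difference.

So we fit one half-normal detection model to both zones in standard distance-sampling software, with log estimated weight and zone as covariates. We divide each fish's weight by its fitted probability of detection within 500 meters, sum within each zone, and divide by the area covered, which is 2 × 0.5 km × total line length. Bootstrapping whole lines within zones, refitting each time, gives intervals for both densities and their ratio. Our one precaution is to alternate zones within the same midday windows.

This fits within three days. We should expect lower densities than the raw mean weight would give, and can be fairly confident in them as a relative surface index.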